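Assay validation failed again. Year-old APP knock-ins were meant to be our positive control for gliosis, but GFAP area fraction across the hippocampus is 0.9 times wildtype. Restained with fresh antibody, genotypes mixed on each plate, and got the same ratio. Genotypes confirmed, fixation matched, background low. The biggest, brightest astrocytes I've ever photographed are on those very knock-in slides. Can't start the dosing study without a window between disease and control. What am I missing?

I suspect total area is hiding focal gliosis. Astrocytes near plaques can gain GFAP while those elsewhere lose it, leaving coverage below wildtype. This may not hold in your line, so check your existing images.

1. Compare cutoffs and mask overlays between genotypes, since brilliant astrocytes can raise per-image thresholds and exclude ordinary processes. Use raw images with one fixed threshold, identical acquisition settings and no automatic contrast scaling.
2. Size-filter those masks with ImageJ's Analyze Particles. Start at a 1400 µm² minimum for 40 µm sections at 10×, and tune on pilot images to keep clusters and drop isolated cells. Fix it, then compare clustered and total coverage by subregion. Clustered coverage may be your window.
3. Costain amyloid and compare GFAP within about 50 µm of plaques with distant tissue. Also measure integrated intensity, since area ignores brightening.
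4. If plaques are sparse, your line may be too young, as NL-F progresses much more slowly than NL-G-F.

For dosing, neocortex is your best fallback, because its low wildtype GFAP usually gives a wider window.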